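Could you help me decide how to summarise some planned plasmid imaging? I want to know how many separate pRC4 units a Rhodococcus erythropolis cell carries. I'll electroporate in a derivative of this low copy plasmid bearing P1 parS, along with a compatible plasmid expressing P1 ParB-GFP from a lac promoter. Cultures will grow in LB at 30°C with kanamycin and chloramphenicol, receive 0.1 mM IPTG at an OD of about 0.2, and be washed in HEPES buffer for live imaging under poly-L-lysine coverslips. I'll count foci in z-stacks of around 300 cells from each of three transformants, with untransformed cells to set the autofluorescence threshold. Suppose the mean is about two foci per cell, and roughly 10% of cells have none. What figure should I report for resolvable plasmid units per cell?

I first wonder whether each spot really marks a plasmid, since ParB-GFP might aggregate or bind host DNA, and untransformed cells only control for autofluorescence. To change the answer, false spots would have to be common, approaching one per cell. P1 ParB builds a bright focus by loading at its specific parS site, which differs from the sites used by chromosomal ParB. Nonspecific binding should mostly give a diffuse glow, and modest expression at 30°C makes widespread aggregation unlikely. A ParB-GFP-only strain would be a cheap confirmation, but I expect it to be diffuse.

Next I consider that plasmids closer than roughly 250 nm, or held together in a cluster, will appear as one spot. That could make the true copy number considerably higher, but you are asking for resolvable units, so a cluster properly counts as one.

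Then there are the 10% of cells without foci. They could have lost a plasmid recently, despite selection, or express too little reporter. Even if every one were a detection failure, excluding them would only move the mean from 2.0 to about 2.2.

I would therefore report about two resolvable units of the tagged pRC4 derivative per cell, measured as ParB-GFP foci and averaged over all cells. I would give the distribution and the spread among the three transformants, noting that about 10% had no detectable focus and that focus-bearing cells averaged about 2.2. I would also state that each unit may contain more than one plasmid molecule.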